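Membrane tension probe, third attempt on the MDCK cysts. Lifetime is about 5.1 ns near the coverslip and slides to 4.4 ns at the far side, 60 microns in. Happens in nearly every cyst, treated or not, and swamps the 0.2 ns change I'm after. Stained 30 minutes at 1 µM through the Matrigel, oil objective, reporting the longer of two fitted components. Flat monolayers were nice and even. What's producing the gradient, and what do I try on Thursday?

My best bet is a fitting bias as the signal fades with depth. An oil objective loses a lot of signal 60 microns into a watery gel, and with fewer photons the slow tail is sparsely sampled and the two components separate poorly, which can pull the longer one down even when χ² looks fine. Next comes uneven staining, with probe held in the Matrigel contributing background to weakly labelled membranes. A real difference between the glass and gel sides is possible, but I'd exclude the others first.

Not every fitting method shows this bias, so test yours before Thursday. Pool membrane pixels into one decay for each side of a few existing cysts. Refit at matched counts, using your instrument response and a background term. If the near side falls towards 4.4 ns when cut to the counts in your original far side fits, or generous pooling closes the gap, photon numbers are the problem. Pooling can lengthen the values on both sides, so compare pooled with pooled. Also compare equators of cysts at different heights, which separates depth from position on the cyst.

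On Thursday, use a water or silicone immersion objective, adjusting the collar for maximum brightness at depth. Seed in a thin gel layer if time allows, and compare your usual stain with 1 µM for about two hours, in serum-free medium if tolerated, since serum reduces labelling. Accumulate to equal counts at each depth, aiming for around 100,000 photons per pooled region, and keep the laser low enough to avoid pile-up. Record a patch of cell-free gel too.

If the objective alone flattens the gradient, it was optical. If longer staining does it, labelling was limiting. If the gel is bright, rinse just before imaging and tighten your membrane masks. Analyse apical and basolateral membranes separately, since their lipids differ and the probe reports packing as well as tension.

Should the slope survive, take one equatorial plane per cyst and compare similarly sized cysts at matched depths, ideally within 5 microns. Include a before and after hyperosmotic shock, which should shorten the lifetime, to confirm you can detect a change there.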